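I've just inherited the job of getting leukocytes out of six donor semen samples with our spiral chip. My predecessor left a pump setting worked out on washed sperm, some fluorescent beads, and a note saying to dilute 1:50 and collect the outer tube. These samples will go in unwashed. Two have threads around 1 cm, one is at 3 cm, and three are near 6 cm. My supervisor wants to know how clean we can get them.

I expect the two runny samples to separate straight away. The other four worry me, including the intermediate one. Diluting lowers bulk viscosity, but it may leave gel-like material that shoves large particles away from the inner wall. I could collect plenty of sperm and most of the leukocytes in the same tube without noticing.

So I'll put 10-µm beads into test portions and follow those. I'll keep the inherited pump setting and schedule four passes, feeding the outer tube back in and dumping the inner. From 50 mL I should end near 3 mL, so I need to measure our dead volume first.

I mustn't give up after two bad passes. Their job is mainly conditioning, and the cleanup should come afterward. I'll count sperm and beads each time, photograph the bead stream, and report carryover as the product of the separately measured retention fractions. Any sample whose beads won't move back inward gets more dilution or a wash.

The gel idea is still a hypothesis, and beads aren't cells. I'll stain for leukocytes before promising any purity.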